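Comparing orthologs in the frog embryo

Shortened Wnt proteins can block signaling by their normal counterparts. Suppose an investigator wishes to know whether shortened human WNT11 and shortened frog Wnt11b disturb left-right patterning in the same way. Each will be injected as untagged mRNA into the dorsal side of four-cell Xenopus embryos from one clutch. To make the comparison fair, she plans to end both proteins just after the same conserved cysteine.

These two proteins need different endpoints. In Xenopus mRNA injections, moving the cut 12 residues earlier improves the human inhibitor and impairs the frog one. Matched cuts would therefore understate what the human protein can do, while human 1–271 and frog 1–282 have similar strength.

Malformations and reduced β-catenin reporter activity cannot establish inhibition, since full-length human WNT11 produces both. The normally left-sided gene pitx2c is more informative: inhibition chiefly erases its expression, and excess chiefly makes it bilateral. Inject human 271 and frog 282 at equal doses, include full-length and delivery controls, and score pitx2c at stages 30–32.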